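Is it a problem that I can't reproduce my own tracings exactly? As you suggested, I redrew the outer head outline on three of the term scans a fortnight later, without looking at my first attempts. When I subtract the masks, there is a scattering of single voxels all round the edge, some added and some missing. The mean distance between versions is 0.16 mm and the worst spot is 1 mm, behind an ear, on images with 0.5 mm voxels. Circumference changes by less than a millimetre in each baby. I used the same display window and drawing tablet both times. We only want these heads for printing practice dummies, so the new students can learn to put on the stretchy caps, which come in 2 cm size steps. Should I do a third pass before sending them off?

No, it isn't a problem, and you can skip the third pass. Nobody reproduces a tracing exactly, because edge voxels contain both skin and air and can reasonably go either way. Your mean difference is about a third of a voxel, and the mix of additions and omissions suggests no systematic drift. A circumference change below 1 mm is less than a twentieth of a cap size step, and the spot behind the ear won't affect a stretchy cap.

Use either version of each head. Fill any internal holes, smooth lightly to remove the voxel steps, and export a watertight STL. Keep the ears and bridge of the nose recognisable, since students will use them to position the cap. Tell the printer that the units are millimetres, and add a flat base or a socket for a stand so the dummy stays put while the cap is pulled on.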